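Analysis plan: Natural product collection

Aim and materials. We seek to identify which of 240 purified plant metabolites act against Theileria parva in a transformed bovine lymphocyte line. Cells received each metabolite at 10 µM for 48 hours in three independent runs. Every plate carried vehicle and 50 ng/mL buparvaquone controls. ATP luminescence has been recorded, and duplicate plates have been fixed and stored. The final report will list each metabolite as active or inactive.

Primary endpoint. Activity will be decided by parasite nuclei per lymphocyte, measured for all 240 metabolites. ATP will not determine which wells are examined. Lymphocytes can sustain days of normal growth through a parasite reduction similar to buparvaquone's, and ordinary toxicity can lower ATP without any antiparasitic action.

Measurement. Stored plates will be stained for DNA, H3K18me1 and a schizont surface antigen. We will record host numbers and count parasite nuclei in no fewer than 50 cells per condition per run.

Decision rule. Reduction equals 1 − (nuclei per treated cell / nuclei per vehicle cell). A metabolite is active if its count lies more than three vehicle-well standard deviations below the vehicle mean. Unscorable wells will be listed as undetermined.

Classification. We will plot reduction against relative host count. Actives with normal host numbers will be termed host-sparing, and the rest will undergo toxicity testing in uninfected cells.

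Confirmation and scope. Actives will be retested at lower concentrations and in a second infected line. Conclusions will cover short-term load in culture, without implying cure or a parasite target.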